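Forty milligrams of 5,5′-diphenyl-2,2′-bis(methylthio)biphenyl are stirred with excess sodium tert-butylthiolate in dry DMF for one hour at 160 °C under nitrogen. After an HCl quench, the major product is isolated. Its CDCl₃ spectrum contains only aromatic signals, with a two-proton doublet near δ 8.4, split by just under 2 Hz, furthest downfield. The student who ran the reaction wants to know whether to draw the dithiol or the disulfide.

Work out where that doublet comes from before drawing either. A splitting below 2 Hz implies no adjacent hydrogen, which points to positions 6 and 6′, beside the biaryl bond. Both proposed products are twisted and should place these protons further upfield. Strong deshielding suggests the bay of a planar ring system, as would arise if one sulfur left and the other bridged the rings. The leading candidate is therefore 2,8-diphenyldibenzothiophene. It explains the symmetry and the missing SH and SMe signals just as well as the disulfide does.

Since shifts depend on substituents and this closure is thinly documented, test the inference through the formula. The precursor, C₂₆H₂₂S₂, has a neutral exact mass of 398.116.

- Losing C₂H₄ gives the dithiol at 370.085.
- Losing C₂H₆ gives the disulfide at 368.069.
- Losing C₂H₆S gives the dibenzothiophene at 336.097.

Obtain a soft-ionization accurate mass, correct for the adduct, and use sulfur analysis if fragmentation remains plausible. The student's question about oxidation state arises only if two sulfurs are present.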